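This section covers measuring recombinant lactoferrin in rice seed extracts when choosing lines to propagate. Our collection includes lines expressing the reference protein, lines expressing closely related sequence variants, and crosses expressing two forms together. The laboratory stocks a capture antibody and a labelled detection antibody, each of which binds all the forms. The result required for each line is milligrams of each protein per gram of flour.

The usual approach is to read every extract from one reference curve, which wrongly takes equal antibody binding as proof of equal sandwich response. Detection happens after capture, which may alter distant parts of the protein. The mechanism is uncertain and the bias unpredictable, but a roughly fourfold error is possible and could make us discard our best line.

1. Purify every variant from rice using our normal process, and quantify it by A280. This matters most, because it supplies an antibody-independent concentration with representative glycosylation.
2. Dilute all standards on one plate in non-transgenic seed extract, so that conditions match. Fit four-parameter logistic curves and inspect parallelism. Continue even if they look excellent, since a fixed bias preserves parallelism, linearity and precision.
3. Determine r = value from the reference curve / known value. This exposes the bias for each variant.
4. Quantify each variant with its own standard, allowing a shared one only when r is within tolerance of one. Convert archived readings by dividing by r only where it is constant, because otherwise no single correction applies.
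5. Measure recovery at about five added concentrations over several days to establish accuracy.
6. Where no standard is available, use stained-gel densitometry, which avoids antibodies. Reject a line only for a confirmed deficit.
7. For crosses, use a target-specific antibody, since one signal cannot separate two forms. Failing that, capture both, mask the unwanted form with unlabelled antibody, wash, and detect. The blocker must compete with the detector, persist on the unwanted form and release the target quickly. If no antibody distinguishes the forms, blocking cannot work.
8. Screen capture, antigen, blocker and detector in sequence by biolayer interferometry, because certain detectors bind despite the blocker.
9. Raise the blocker concentration until the unwanted form alone gives background, as leftover signal inflates results. Then verify target recovery in several mixture proportions.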